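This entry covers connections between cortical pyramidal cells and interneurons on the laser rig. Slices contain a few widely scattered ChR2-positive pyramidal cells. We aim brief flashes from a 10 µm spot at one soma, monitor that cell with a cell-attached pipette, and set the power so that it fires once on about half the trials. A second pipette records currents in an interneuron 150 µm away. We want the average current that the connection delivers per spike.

The light lands on the soma, so the terminals receive a normal propagated spike. Undersized, late release near threshold is a concern when brief flashes depolarize the terminal itself. That cause is absent here, and the usual paired analysis applies.

1. Keep the present power. Once the soma fires, extra light does not improve the spike that reaches the boutons.
2. Select sweeps containing exactly one presynaptic spike. Sweeps without one are stimulation failures and say nothing about release.
3. Align the currents to the recorded spike. Firing time wanders near threshold, so aligning to the flash would smear the average.
4. Confirm a short, consistent delay from spike to current, because this supports a direct connection.
5. Average all selected sweeps, including release failures, to obtain the current per spike. Report the mean of successes separately, since it describes only the trials that released transmitter.

If a later project moves the spot onto boutons, check success amplitude across a range of energies there, because labs differ on whether weak flashes reduce release.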